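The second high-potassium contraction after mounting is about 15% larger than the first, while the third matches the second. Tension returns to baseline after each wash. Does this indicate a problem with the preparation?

That is normal behaviour for a freshly mounted preparation. The first high-potassium contraction is often smaller while the tissue recovers from dissection and settles at its working temperature and length, which is why most protocols include two or three priming challenges. Matching second and third responses, with a return to baseline after washing, show that it has stabilised.

Leave the first response out and use the third, or the mean of the second and third, as your reference, applying the same rule to every preparation. Two successive contractions within about 10% of each other is a sensible criterion for readiness, and yours meet it. Wash, allow 15 to 20 minutes at a steady baseline, and start the experiment.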